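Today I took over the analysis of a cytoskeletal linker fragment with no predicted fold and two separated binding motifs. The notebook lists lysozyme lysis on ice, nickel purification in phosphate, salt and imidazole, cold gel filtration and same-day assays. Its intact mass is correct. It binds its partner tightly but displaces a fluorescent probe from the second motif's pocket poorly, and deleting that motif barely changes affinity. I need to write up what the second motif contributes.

Data like these arise when one motif supplies nearly all the binding energy and the other seldom sits in its pocket. The affinity assay registers attachment anywhere, whereas probe displacement reports on one site.

That pattern can be a preparation artifact if urea, guanidine or heat has destroyed local structure that positions the motifs. This sample, however, stayed cold in ordinary buffers from lysis to assay. It was never denatured, and its mass excludes a missing motif. I have no reason to remake it and will read the results as they stand.

I will fit the competition curves using the probe's dissociation constant for this partner batch. I will then report the competition constant beside the overall dissociation constants of the full fragment and the deletion, with uncertainties from the replicates.

My conclusion will be that the second motif contributes little in this fragment under these conditions. I will keep the claim to that scope, because we have not measured the full-length protein.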